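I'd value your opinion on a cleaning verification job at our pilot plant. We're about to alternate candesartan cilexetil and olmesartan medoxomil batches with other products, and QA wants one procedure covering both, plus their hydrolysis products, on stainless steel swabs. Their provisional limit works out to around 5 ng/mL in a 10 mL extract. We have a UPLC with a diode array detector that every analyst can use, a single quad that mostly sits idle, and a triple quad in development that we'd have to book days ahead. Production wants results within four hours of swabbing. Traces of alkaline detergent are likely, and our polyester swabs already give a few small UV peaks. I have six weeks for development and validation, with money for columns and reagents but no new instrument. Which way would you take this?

I'd use the single quad. At 5 ng/mL, UV leaves little margin over swab peaks, and the triple quad's booking delay defeats your turnaround.

Start with a 50 × 2.1 mm C18 at 0.4 mL/min, running 10 to 95% acetonitrile with 0.1% formic acid over five minutes. Inject 10 µL and divert the front to waste. Use positive SIM at m/z 611 for candesartan cilexetil, 441 for candesartan, 559 for olmesartan medoxomil and 447 for olmesartan.

Extract swabs immediately in 50% acetonitrile with 0.1% formic acid and keep them cool, since alkaline residue hydrolyzes both esters. Ask QA now whether the limit applies to each parent plus its hydrolysis product, as that lowers the quantitation limit you need.

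Spend week one proving about 1.5 ng/mL with swabs and detergent present. Use the next two for steel coupon recovery, suppression and stability, leaving three for validation and training. Check the idle instrument's qualification straight away.

If sensitivity falls short, extract into 2 to 5 mL or try 1 mM ammonium fluoride instead of formic acid in the mobile phase. Fluoride can raise sartan signals about tenfold, but that may not hold for your source or the esters, so compare all four compounds. Flush between additives and keep fluoride solutions and waste away from acid, since they form HF. If detergent suppresses the signal, adjust the gradient or add labeled standards. SPE followed by UV is the fallback if the single quad proves unreliable, with the triple quad kept for confirmation.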